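Dividing by something that your experiment also changes can erase an effect or invent one, and I'd like you to recognise that early. Think of mice offered syrupy and plain water. A first saline injection can send them to the plain bottle more, probably because it is stressful. Sweet intake holds steady, but its percentage of the total drops, and they appear to enjoy it less.

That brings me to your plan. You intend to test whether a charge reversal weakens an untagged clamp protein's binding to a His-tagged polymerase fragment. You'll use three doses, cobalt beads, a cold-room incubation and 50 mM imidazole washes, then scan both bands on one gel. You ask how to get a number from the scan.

Treat the clamp as the sweet drink and the recovered polymerase as the total. For some pairs, and we don't know how many, binding improves the tagged protein's recovery through such washes. In the mice a swollen denominator creates a difference, whereas yours would shrink one: wild type would be divided by more, and you might call an important charge unimportant.

Start every tube with equal polymerase and beads, and wash and load them alike. Run standards for both proteins, subtract the clamp that comes down without polymerase, and take mutant over wild type at each dose. Then show me polymerase recovery separately, including a tube without clamp. Unless those amounts agree across repeats, leave that band out of your arithmetic and let replication deal with uneven handling.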